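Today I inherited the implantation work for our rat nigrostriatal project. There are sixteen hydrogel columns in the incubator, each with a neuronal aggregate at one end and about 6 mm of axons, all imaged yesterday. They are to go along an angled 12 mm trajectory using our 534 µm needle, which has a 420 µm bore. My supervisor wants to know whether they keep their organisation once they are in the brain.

My first thought was that backing the needle off a fixed plunger would be gentle enough. That overlooks 12 mm of travel with an open tip, during which tissue can ride up the bore and pack the neurons and axons together. Placing the column right at the opening would just trap it between brain and plunger. I need a cover that I can break at the target.

I will make it from 20 mm of polyurethane tubing, 559 µm inside and 686 µm outside, checking that enough shaft remains exposed to pull it back. I will melt one end shut with a bag sealer, leave 0.5 mm of seal, and put three axial cuts through that for venting and tearing. Practice runs in gel will let me tune the tip until it stays shut going in and splits with an easy pull.

In surgery, I will load the aggregate end nearest the tip, since it belongs deepest, and slip the sterile cover on. After opening the dura, I will descend the whole way and fasten the needle rigidly. Only then will I draw the cover up with forceps to split it. With a second arm keeping the plunger still, I will bring out needle and cover.

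To distinguish surgical damage from degeneration, I need a few brains collected immediately. Thin sections could shred the graft and would miss its length, so I will keep the trajectory within 2 mm slabs, stain for around a week per antibody step, clear, and image by multiphoton. Success means separate cell body and axon zones, with axons running the whole lumen as they did yesterday. A surviving shell is insufficient.

I am accepting a track about 65% larger in area on sparse, qualitative evidence, so this check matters. Even with good delivery, I should budget for only about half retaining full-length axons after a month.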